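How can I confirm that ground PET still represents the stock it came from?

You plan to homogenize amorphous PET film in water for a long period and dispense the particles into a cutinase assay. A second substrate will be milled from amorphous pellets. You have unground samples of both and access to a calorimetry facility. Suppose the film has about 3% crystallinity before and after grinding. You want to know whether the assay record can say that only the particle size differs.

Matching crystallinity cannot support that statement. The noncrystalline part of PET contains a mobile amorphous fraction (MAF) and a rigid amorphous fraction (RAF). Prolonged homogenization of amorphous film in water lowers the first and raises the second without significantly changing crystallinity. To detect this, measure the heat-capacity step at the glass transition, to which only the mobile material contributes.

1. Set aside unground film and pellets as references.
2. Pre-freeze the pellets you intend to mill in liquid nitrogen. Without this, milling leaves them noncrystalline but increases their RAF, probably through frictional heat.
3. Calibrate a differential scanning calorimeter for heat capacity, and weigh dry portions of each ground material and its reference.
4. Record the first heating from below the glass transition through melting. A second heating cannot answer the question, because melting erases the processing history.
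5. Measure the step height ΔCp, the melting enthalpy ΔHm and the cold-crystallization enthalpy ΔHcc, all per gram.
6. Calculate crystallinity as Xc = (ΔHm − |ΔHcc|)/(140 J/g).
7. Calculate MAF = ΔCp/(0.405 J/(g·K)), and then RAF = 1 − Xc − MAF.
8. Compare each ground sample with its own reference, including the pre-frozen powder.

The comparison of step heights is the deciding one. If the step is smaller while crystallinity is the same, mobile material has become rigid, and grinding has altered more than particle size. It is not established that this shift makes homogenized film less degradable, so a smaller step gives you no reason to discard the batch.

Keep the particles for the cutinase assay, and replace the statement about particle size with the crystalline, mobile and rigid fractions measured before and after grinding.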